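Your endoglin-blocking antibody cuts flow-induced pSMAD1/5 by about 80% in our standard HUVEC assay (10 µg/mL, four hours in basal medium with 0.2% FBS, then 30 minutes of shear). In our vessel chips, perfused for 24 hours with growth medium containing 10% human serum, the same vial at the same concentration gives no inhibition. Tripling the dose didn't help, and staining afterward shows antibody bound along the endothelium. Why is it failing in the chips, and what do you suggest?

My best bet is that the antibody is working, but the cells no longer need endoglin under your chip conditions. Flow sensitizes ALK1 signaling to low concentrations of BMP9 and BMP10, with endoglin's help. In 0.2% FBS, ligand is scarce and that help matters. Ten percent human serum can supply enough to activate ALK1 without it, which would explain why the antibody binds and why tripling it changes nothing.

Timing is the next possibility. After a day of flow in rich medium, endoglin can restrain the pathway in HUVECs, so depleting it raises pSMAD1/5. An antibody may behave differently, but check your chips for a rise over isotype control. Less likely, abundant ligand outcompetes the antibody or soluble endoglin soaks some up. Your staining and dose increase argue against those, although staining does not prove full occupancy.

To separate these, run the HUVEC assay starved in 0.2% and unstarved in 10% of the same human serum, harvesting at 30 minutes and, where cells stay healthy, 24 hours. Include antibody and isotype control, each static and sheared, plus your usual FBS condition as a reference. Loss of inhibition at 30 minutes in high serum points to serum, whereas loss only at 24 hours points to adaptation. Watch the static samples, because if serum alone gives maximal pSMAD1/5, there is no flow response left to block.

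If serum is responsible, titrate BMP9 from about 1 pg/mL to 1 ng/mL in basal medium under flow, since serum changes more than BMP9. I would expect the antibody to shift the curve rightward with little effect on the plateau. Conversely, partially neutralizing serum ligand with titrated ALK1-Fc should restore antibody sensitivity. If inhibition survives both serum and time, run the short, low-serum protocol in the chip and check its wall shear and cell source.

For the chips, keep 10 to 20% serum as the main condition, and preincubate with antibody before flow. Lowering serum might restore inhibition, but would model ligand scarcity. If you simply need the pathway off, use excess ALK1-Fc. Lead with the 10% result in your report, since it suggests the antibody may not suppress this pathway in blood.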